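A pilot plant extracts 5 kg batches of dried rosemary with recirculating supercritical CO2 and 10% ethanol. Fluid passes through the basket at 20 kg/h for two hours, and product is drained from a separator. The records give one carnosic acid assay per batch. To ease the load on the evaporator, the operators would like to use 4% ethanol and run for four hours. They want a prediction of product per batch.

Each batch receives only 8 kg of fluid per kilogram of leaf, so extraction may still be well under way at shutdown. Extra time could help, but one final assay cannot show how much.

To see why, define the solvent-to-feed ratio as F = flow × time / leaf mass. Let A be the amount per kilogram that a particular fluid can release. If each increment of fluid removes a fixed share of what remains accessible, then dY/dF = k(A − Y). Integrating from zero gives Y = A(1 − exp(−kF)).

Nothing here makes A equal to the leaf's total content. Less ethanol may lower A as well as k, possibly because the matrix holds on to some solute. Keeping the old A builds eventual full recovery into the prediction.

Dividing Y(2F) by Y(F) gives the gain from doubling, G = 1 + exp(−kF). A curve already at 90% of its plateau gives G = 1.1, while a nearly straight curve gives almost 2. Half the usual yield could thus become 55% or nearly 100%. Published findings include both early flattening and near catch-up, so measure which applies here:

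1. Run both ethanol levels on one leaf lot for at least four hours, draining the separator every half hour.
2. Assay the fractions with a calibrated method, and plot cumulative product per kilogram against F without normalizing to the endpoints.
3. Fit A and k separately for each level, sharing A only if the curves converge. A curve that has barely bent leaves A uncertain, so rely on its measured fractions.
4. Multiply the two-hour yield ratio, 4% over 10%, by the 4% run's own gain between two and four hours. This gives the proposed output relative to today's.
5. If that run flattens low, re-extract its residue with 10% ethanol. Fresh product confirms that the leaf was not exhausted.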